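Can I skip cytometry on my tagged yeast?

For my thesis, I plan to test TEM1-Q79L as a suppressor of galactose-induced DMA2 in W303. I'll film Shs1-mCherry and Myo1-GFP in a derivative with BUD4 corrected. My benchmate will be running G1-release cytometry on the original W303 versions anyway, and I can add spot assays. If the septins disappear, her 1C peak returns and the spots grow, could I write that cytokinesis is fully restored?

No. You should expect all three observations, but they won't add up to full rescue in your strain.

Your benchmate's cells have the native bud4 truncation, with which TEM1-Q79L fully restores division by cytometry during DMA2 overexpression. In corrected cells like yours it doesn't, even though most lose their septins and constrict the Myo1 ring. Both versions grow, so spots cannot reveal the difference.

Join her run with your own cultures. Bring the strain you film, a wild type and a DMA2-only strain, all confirmed to carry corrected BUD4. Arrest them in G1 after growth in raffinose, add galactose to 1% for the last 30 minutes, then release into medium with both sugars at 30 °C. Judge the return of 1C against your own controls.

If it fails to return, wall digestion will tell you whether the cells are only stuck together, since a cytometer counts a joined pair once.

In the thesis, put her histograms in a separate panel labeled with the truncation, and base the claim about your movies on your own histograms.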